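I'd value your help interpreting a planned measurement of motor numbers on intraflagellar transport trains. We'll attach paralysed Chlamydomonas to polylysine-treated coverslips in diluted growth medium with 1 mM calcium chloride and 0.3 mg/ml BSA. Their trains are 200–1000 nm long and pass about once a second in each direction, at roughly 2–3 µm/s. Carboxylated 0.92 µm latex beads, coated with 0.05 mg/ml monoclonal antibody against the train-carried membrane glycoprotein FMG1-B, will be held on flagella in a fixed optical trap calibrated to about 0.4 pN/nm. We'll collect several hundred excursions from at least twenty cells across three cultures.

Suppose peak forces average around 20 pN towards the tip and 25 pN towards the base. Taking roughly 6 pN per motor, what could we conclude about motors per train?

If your motor count proved wrong despite good calibration and reproducible forces, I'd look first at the unseen connection between bead and train. A bead with many antibodies could collect force from several trains. To halve your estimate, though, two would have to pull together in most excursions.

Trains moving in the same direction are roughly 2–3 µm apart and at most 1 µm long, while the curved bead contacts only a few hundred nanometres of flagellum. It will seldom span two. A second train could catch up with a held one, but 20–25 pN requires only about 50–60 nm of bead displacement. That takes roughly 25 ms at free speed, and even tenfold slowing leaves it well short of the one-second arrival interval. Recruitment could contribute to prolonged stalls with successive force rises, which you can identify in the traces, but is unlikely to dominate prompt, single-rise excursions.

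The connection could also release before the motors stall, and motors sharing a load needn't add their forces perfectly. Both are plausible and would make the count conservative, without undermining the evidence for several motors.

At 6 pN each, your forces indicate about three to four motors pulling towards the tip and about four towards the base. You could reasonably conclude that several motors cooperate on a train in each direction. Report these as approximate minimum numbers simultaneously engaged, since a train can carry more motors than are pulling at that moment.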